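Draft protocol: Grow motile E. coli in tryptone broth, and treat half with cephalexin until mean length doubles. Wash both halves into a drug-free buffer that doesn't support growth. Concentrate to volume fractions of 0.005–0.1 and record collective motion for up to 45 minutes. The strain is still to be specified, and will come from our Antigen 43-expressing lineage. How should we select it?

Comments: Continued lengthening during imaging is little concern, because the buffer halts growth. However, the protocol reshapes cells and then crowds them, and reshaping may bring changes in adhesion that become apparent only with crowding.

In this lineage, cephalexin may greatly increase Antigen 43-dependent clumping, by an unknown route, while leaving individual swimming intact. That would distort the flow by an unpredictable amount, perhaps making long cells seem more coordinated. Without adhesion, the available evidence suggests that they are equally or less so. Select the strain as follows.

1. Compare treated and untreated cells by microscopy or settling after 45 minutes at 0.1.
2. Keep the strain if both remain dispersed. If Antigen 43 clumps them, adopt Δflu for both lengths.
3. Verify similar collective motion and chemotaxis in the untreated mutant and parent.
4. Verify that elongated mutants swim normally and are still dispersed at 45 minutes.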